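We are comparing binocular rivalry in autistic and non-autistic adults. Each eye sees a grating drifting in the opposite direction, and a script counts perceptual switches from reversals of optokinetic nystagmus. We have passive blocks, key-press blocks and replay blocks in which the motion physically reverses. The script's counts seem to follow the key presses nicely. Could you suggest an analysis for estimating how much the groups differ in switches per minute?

Calibrate the script first. Even at a correlation near 0.9 with reports, nystagmus counts tend to run high in slow switchers and low in fast ones, so your raw difference will probably be too small.

Plot measured rate M against reference rate T, including slow and fast observers from both groups, and fit M = hT + f. Here h is the fraction of switches detected and f is false detections per minute. Noisy key presses also flatten this line, so verify it against replay. Cross-check by matching events within about 1.5 seconds, centered on the typical lag and allowing for chance matches. Leave the smoothing alone unless misses actually cluster among brief percepts.

Next, compare h, f, blinks and tracking loss between groups. If they agree, divide the raw difference by h. Otherwise, apply T = (M − f)/h separately, because extra false detections in the faster group can exaggerate the gap.

Bootstrap observers through calibration and comparison, and report raw and corrected values. Evidence for this compression comes from one detector, so test the correction on held-out blocks, and note that passive viewing may change the coefficients.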